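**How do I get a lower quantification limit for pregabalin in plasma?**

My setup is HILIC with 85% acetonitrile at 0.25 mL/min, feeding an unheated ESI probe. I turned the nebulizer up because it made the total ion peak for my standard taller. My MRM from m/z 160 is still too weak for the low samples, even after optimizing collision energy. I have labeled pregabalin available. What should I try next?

Strong total signal with a weak MRM can arise when high nebulizer and LC flows shift an amine into [M+ACN+H]⁺ in an unheated spray. Collision energy cannot fix a missing precursor.

Compare m/z 160 and 201 in on-column scans while varying both flows. If 201 dominates despite strong drying, quantify its skeletal fragments against the labeled standard's adduct, with source settings fixed. To stay with 160, reduce both flows. Evidence across analytes is sparse, so compare both precursors in plasma and validate at your required limit.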